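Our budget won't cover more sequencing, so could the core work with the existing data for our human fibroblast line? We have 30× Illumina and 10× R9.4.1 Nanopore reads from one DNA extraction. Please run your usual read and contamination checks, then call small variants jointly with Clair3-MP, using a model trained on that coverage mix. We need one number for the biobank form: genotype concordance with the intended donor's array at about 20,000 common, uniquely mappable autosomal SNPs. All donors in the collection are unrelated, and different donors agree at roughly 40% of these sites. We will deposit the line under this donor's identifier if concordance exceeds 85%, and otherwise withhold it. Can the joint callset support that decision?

The decision needs only to separate a match, expected near 99%, from an unrelated donor at about 40%. Falling to 85% takes 3,000 discordant sites out of 20,000, so I'm looking for something that could shift thousands of genotypes.

Clair3-MP learns from human, essentially diploid samples sequenced on both platforms. Here the species is the same, the model matches the coverage mix, and both read sets come from one extraction. R9.4.1 reads at 10× are weak alone, particularly for homopolymer indels, but I'm scoring common, uniquely mappable SNPs, which 30× Illumina already calls very well. Even if adding Nanopore spoiled a pessimistic 2% of calls, that would cost only 400 sites.

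Diploidy is less assured, since cultured fibroblasts can gain chromosomes or lose heterozygosity. With at most about half of these sites heterozygous, though, loss of heterozygosity would have to cover roughly 30% of the autosomal panel to fail a true match. Losing a copy of even the largest chromosome would cost about four percentage points. Nor would such changes make an unrelated line resemble this donor.

Could the wrong line pass some other way? There are no relatives in the collection to narrow the gap, and the caller never sees the donor's array genotypes, so it can't be pulled towards them. A mixture dominated by the right donor could pass, but substantial contamination should show in the allele balance at 30×, which the planned checks cover. A file swap on one platform would likewise show as gross disagreement between the read sets.

That leaves the counting. A variants-only VCF omits homozygous reference sites, which will make up thousands of the array genotypes. Scoring those as mismatches could fail the right donor, as could inconsistent allele coding. Both are handled in the comparison itself and need no new data.

So yes, the existing data can support the decision. I'll run the usual checks and joint calling as requested, genotype the array positions with reference calls included and with build and strand matched, and report the one concordance figure. The line can be deposited if it exceeds 85% and withheld otherwise.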